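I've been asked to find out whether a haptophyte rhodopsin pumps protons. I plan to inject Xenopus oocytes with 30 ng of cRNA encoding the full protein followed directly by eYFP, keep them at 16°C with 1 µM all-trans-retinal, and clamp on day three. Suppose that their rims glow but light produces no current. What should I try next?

Missing chromophore is everyone's first guess, but retinal will be in the medium throughout.

I notice that I'll only ever have seen this protein with something attached. Added bulk can block normal contacts or create new ones, and the outcome then gets credited to the protein itself. A mutant kinase fused to GFP can pile up at ciliary tips, possibly through GFP sticking to itself, yet stop doing so under another tag. Fresh clones can't expose that.

Fresh oocytes wouldn't expose my problem either. A glowing rim locates the fusion without showing that it works, so I could discard a good pump.

A direct C-terminal tag can abolish photocurrent, although this is known from essentially one rhodopsin. Even a short epitope can do it, so swapping tags won't settle anything. I'll make an untagged version with its native C terminus. Since poor delivery could silence that too, I'll also trim any predicted targeting peptide, add residues 1–105 of the rat gastric H+/K+-ATPase β-subunit in front, and put the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Both will go into the same batches as the original and a known pump. If everything but the control stays silent, I'll seek an independent assay with untagged protein.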